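Does less light always mean less of what you are measuring? Oil droplets labelled with the dye DiD glow more faintly when they also carry curcumin, for unknown reasons. Cells can therefore appear to take up fewer drug-loaded droplets when each droplet is simply dimmer.

Raman microscopists use scattered light to follow liquid crystal molecules turning in an electric field. The field also changes the refractive index and distorts the focus, exaggerating differences between depths. In both cases, the variable under test alters the measuring process.

**Exercise**

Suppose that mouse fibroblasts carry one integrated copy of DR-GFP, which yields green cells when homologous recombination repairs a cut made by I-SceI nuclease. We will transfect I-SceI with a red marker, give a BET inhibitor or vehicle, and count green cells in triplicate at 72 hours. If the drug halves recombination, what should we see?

**Solution**

The drug has access to the indicator as well as the process, so the count may combine two effects. It corresponds to curcumin or the field, and green cells correspond to the collected light.

The analogy supplies no direction. However, the BET inhibitor birabresib raises fluorescence without nuclease in glioblastoma cells carrying the related EJ2-GFP reporter. For fibroblasts this is only a suspicion. If it holds, the count will fall by less than half, or not at all, hiding inhibition. Unlike a change of focus, added background cannot be divided out using a reference signal such as the red marker.

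Include drug and vehicle wells without I-SceI for the full 72 hours, and inspect them first. If the drug appreciably raises background, report the comparison as confounded. Remeasure at 24 hours with pre-cut, non-replicating plasmids, correcting for expression with intact plasmids in each treatment.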